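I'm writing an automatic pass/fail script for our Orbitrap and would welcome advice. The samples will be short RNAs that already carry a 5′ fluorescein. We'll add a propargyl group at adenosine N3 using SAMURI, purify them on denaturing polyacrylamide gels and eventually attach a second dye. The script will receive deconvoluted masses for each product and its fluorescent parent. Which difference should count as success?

Make the rule depend on the stage. Short SAMURI products show +38 Da fresh from a one-hour reaction and +28 Da once gel-purified, with the alkyne still reactive. Expect that with your design, and confirm it by measuring both stages. A fixed +38 filter could reject your usable probes.

Whether time alone produces the change is unsettled, so flag +28 and +56 in stored samples too. For digests, include m/z 296.13.

Route +28 samples to a trial click with biotin azide, and approve those that shift on a gel against their unclicked counterparts.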